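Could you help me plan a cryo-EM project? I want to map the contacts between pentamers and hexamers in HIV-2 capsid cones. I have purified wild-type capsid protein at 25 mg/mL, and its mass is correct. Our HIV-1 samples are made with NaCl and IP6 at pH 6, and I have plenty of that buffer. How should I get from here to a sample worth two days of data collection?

Your map depends on having cones, so make a new buffer before booking time. Expect no HIV-2 assembly in sodium chloride, even with IP6 and the salt raised to 3 M. With glutamate as the anion, at 1 M, particles begin forming in minutes.

First, prepare reactions containing 1 M potassium glutamate, 50 mM potassium HEPES and 1 mM IP6, which promotes closure. Set the pH to 7.0 for cones and tubes. Although acid gives you HIV-1 cones, here it would fill your images with small spheres.

Next, add the protein last, trying both 200 and 500 µM, and allow an hour at 37 °C. The higher concentration should be richer in cones. Include one NaCl tube, because findings on the anion are inconsistent across groups and your construct may differ.

Then stain unpelleted samples with 2% uranyl acetate and score at least 50 particles over several grid areas. Finally, freeze test grids from a reaction rich in cones, and check contrast before committing, since concentrated solutes reduce it.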